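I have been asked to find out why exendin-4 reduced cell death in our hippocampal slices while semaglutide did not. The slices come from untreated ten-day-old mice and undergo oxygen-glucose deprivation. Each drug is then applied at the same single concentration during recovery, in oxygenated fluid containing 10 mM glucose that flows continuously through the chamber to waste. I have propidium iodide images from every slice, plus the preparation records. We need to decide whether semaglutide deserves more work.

Most people would check the stock and run a concentration-response curve. Is there any reason to do something else first?

There would be if we had injected living pups after hypoxia-ischaemia. In those animals, semaglutide can lower blood glucose quickly and for a day or more, sometimes fatally, at a dose where exendin-4 does not. The added injury probably conceals its benefit. I would then measure glucose in the injured pups and retest at a lower dose with glucose support.

Our drug only meets the tissue in a chamber, however, with fresh 10 mM glucose arriving throughout recovery. There is no pancreas or circulation through which it could cut that supply, and the deliberate deprivation is the same for all groups. Drug-induced hypoglycaemia cannot explain this difference, so the ordinary plan is right.

First, I will check the stock calculations and storage, then prepare fresh solutions. I will also look for albumin in the recipe, since semaglutide binds it strongly, and consider peptide loss to the tubing.

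Second, I will test several molar concentrations spanning a few orders of magnitude, keeping vehicle and exendin-4 controls in every run. Slices from each mouse will be spread across treatments.

Third, I will measure cAMP in parallel slices as an indirect sign that the receptor responds, and confirm that both drugs reach the chamber equally soon after the insult.

Finally, I will have the images scored blind and estimate each effect with a confidence interval, treating the mouse as the independent unit. A wide interval will mean that we need more preparations. If semaglutide raises cAMP but the intervals exclude useful protection across the range, I will report that it does not protect slices under these conditions.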